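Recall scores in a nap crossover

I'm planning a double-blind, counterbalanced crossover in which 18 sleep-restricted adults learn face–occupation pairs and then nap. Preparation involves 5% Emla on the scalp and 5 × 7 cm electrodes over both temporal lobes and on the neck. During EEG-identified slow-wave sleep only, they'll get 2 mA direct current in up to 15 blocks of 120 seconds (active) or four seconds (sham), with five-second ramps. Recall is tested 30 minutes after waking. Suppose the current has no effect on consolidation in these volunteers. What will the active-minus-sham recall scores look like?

Let's imagine that we finish with a convincing recall difference even though the current does nothing to consolidation. Counterbalancing takes care of practice and first-nap effects, so we need something else that travels with the active session.

One candidate is sensation. Two minutes of current can tingle or redden the skin more than four seconds does, and someone who recognised the active session might try harder. But 2 mA over 35 cm² is only about 0.06 mA/cm², the scalp is anaesthetised, both conditions include ramps, and current flows only during deep sleep. The neck may be less protected, and Emla gradually wears off. Even so, we would need several people to notice a difference, interpret it correctly and then retrieve more occupations because of that belief. If three people each gained one item, our mean would move by only about 0.17. Asking for session guesses at the end would check this unlikely route.

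We could also imagine that the longer blocks disturb sleep and change grogginess at testing, especially since stimulation artefacts obscure the EEG while current flows. That would require a consistent change in awakenings or alertness. Sleep-restricted adults in slow-wave sleep are hard to rouse, sustained waking would show between blocks, and the 30-minute wait lets much of the sleep inertia fade. Any remainder should be small beside ordinary variation in recall.

So we should expect active-minus-sham scores scattered on both sides of zero, with a mean near zero. If individual differences have a standard deviation of roughly three items, the mean of 18 will have a standard error near 0.7 and a 95% interval of about ±1.5 items, which will most likely include zero.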